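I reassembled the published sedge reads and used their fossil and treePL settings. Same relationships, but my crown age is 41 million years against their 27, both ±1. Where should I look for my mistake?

You may have made no mistake. Dates depend on relative branch lengths, which assembly, alignment and filtering can shift without changing relationships, especially with one outgroup fossil. Bootstraps inherit that processing and omit most rate and calibration uncertainty, so ±1 overstates the precision.

The quickest test is to date their phylogram with your setup. If it isn't deposited, rebuild it from their alignment or ask the authors. If you get 41, check rooting, outgroup pruning, the root maximum and which node the fossil actually lands on.

If you get 27, compare crown depth relative to the calibrated node, tip lengths and substitution models. Check for assembly errors, paralogs or poorly trimmed ends, including in outgroups, and remove suspect loci. Then re-date shared taxa under both pipelines, varying alignment (include a codon-aware method for exons) and sample completeness thresholds one at a time. Set numsites to each alignment's length and repeat cross-validation.

If your alignments are clean, cross-check with MCMCTree, choose a preferred age by data quality and report the spread as a sensitivity range.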